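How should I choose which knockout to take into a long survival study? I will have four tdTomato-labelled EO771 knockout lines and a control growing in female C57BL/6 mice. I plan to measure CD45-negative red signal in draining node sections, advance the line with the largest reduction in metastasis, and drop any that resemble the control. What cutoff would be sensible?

That signal comes both from metastatic cells and from CD45-negative follicular dendritic cells, which gather tdTomato similarly from strongly and weakly spreading tumours. Any cutoff could therefore discard your best knockout. Fix the measurement first. The suggested alternative, not yet evaluated against summed fluorescence, is to section nodes from size-matched primaries at three or more levels and stain with CD21/35, IgD and DAPI. Ignore reporter on follicular networks and in macrophages. Count intact, nucleated, red-filled, CD21/35-negative cells, and advance the knockout that most convincingly lowers that count.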